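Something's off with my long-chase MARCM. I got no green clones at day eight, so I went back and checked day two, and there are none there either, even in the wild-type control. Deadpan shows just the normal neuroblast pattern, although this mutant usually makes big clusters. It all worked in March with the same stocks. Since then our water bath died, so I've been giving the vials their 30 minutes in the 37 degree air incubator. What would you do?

Your heat shock is almost certainly too weak. Air warms vials much more slowly than water, so 30 minutes probably induces little FLP. The missing Deadpan clusters also suggest that clones never formed.

I'd borrow a bath or use a sous vide circulator at 37 to 38°C for 30 to 60 minutes, with the food submerged and plugs pushed down so larvae can't escape the heat. If you're stuck with air, try 90 to 120 minutes, with a thermometer in a dummy vial's food.

Check wild-type controls at day two before committing to another long chase. If they're still blank after a proper shock, test hs-FLP against a flip-out reporter and reset the cross from backup stocks.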